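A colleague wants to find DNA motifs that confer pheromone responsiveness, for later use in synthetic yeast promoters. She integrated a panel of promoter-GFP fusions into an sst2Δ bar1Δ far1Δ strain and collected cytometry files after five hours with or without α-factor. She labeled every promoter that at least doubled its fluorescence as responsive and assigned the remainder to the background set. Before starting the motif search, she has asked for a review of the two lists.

The lists need rebuilding, because the motif search can only be as good as its labels. In a sensitized host, pheromone can increase reporter protein per cell around three- to fourfold independently of the promoter. An unregulated promoter can therefore pass a twofold cutoff, while one that looks flat may be repressed. The search could end up contrasting mostly ordinary promoters with repressed ones.

The FAR1 deletion offers no protection, since the cells still shmoo and accumulate reporter. A dose series or STE12 deletion would not help either, because the general boost responds to both just as induction does.

She should proceed as follows.

1. Most importantly, build PGK1 and TDH3 promoter fusions with the same GFP, locus, and host. Rerun the panel with these and a reporter-free strain at every dose and time used.
2. Record side scatter (SSC), and make sure the gates include shmooing cells.
3. Subtract the autofluorescence of the correspondingly treated reporter-free strain to get F. Compute R = F(treated)/F(untreated).
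4. Compute N = F/SSC from linear values, followed by N(treated)/N(untreated).
5. Verify that this ratio is close to one for both constitutive fusions. If it is not, scatter alone is an inadequate correction.
6. Take the constitutive fusions' raw fold change as B and compute R/B as a cross-check, carrying replicate uncertainty from both. She must measure B herself, because the rough size above applies to strains that also overexpress the receptor.
7. Relabel promoters as candidates for induction if the corrected values are clearly above one, as candidates for repression if clearly below, and otherwise as showing no detectable regulation. Confirm the candidates by measuring mRNA.

She can then search the confirmed induced set against the promoters near one, keeping raw and corrected values in her table so that each label can be traced.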